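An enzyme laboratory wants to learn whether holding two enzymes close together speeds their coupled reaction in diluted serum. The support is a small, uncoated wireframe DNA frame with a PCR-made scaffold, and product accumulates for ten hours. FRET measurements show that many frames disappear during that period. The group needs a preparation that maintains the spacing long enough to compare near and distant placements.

The usual instinct is to maximise α-thio-dNTP in the scaffold PCR, but folding fails before amplification does. Spacing lasts only when a frame both assembles and resists nucleases. Substitution improves resistance while eventually spoiling assembly, so survival peaks in between, near 15–20%. Folding deteriorates by 35%, and extra staples are no remedy. Therefore, use 40 µM α-thio-dNTP with 160 µM normal dNTP per base, expecting roughly doubled ten-hour survival. This optimum is approximate, so check your frames by microscopy and serum FRET against unmodified ones before comparing reaction rates.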